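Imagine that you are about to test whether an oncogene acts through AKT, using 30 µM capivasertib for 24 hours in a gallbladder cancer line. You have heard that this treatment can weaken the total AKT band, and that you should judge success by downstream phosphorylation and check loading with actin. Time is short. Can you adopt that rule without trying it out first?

No, pilot it first. The effect is real: in gallbladder cancer cells this exposure lowers total AKT signal and pS6 while pAKT climbs, so demanding constant AKT can fail good experiments. But cell lines differ, and your cutoffs must come from yours. Run about three independent comparisons with vehicle, checking viability, both AKT bands, pS6 and pPRAS40, with bands normalized to actin. Then take as your working rule that even loading plus reduced pS6 and pPRAS40 earns a pass, with or without a fall in total AKT.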